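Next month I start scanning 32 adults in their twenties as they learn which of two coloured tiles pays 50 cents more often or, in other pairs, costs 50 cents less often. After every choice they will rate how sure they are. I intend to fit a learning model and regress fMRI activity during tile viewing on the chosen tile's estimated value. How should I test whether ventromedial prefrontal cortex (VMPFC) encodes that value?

As people learn a pair, chosen value and confidence climb together, so a value regressor entered alone takes credit for activity related to either. In young adults learning from monetary gains and losses, confidence ratings predict VMPFC activity during viewing better than fitted value does, and including them leaves value with no clear average effect.

Your ratings therefore belong in the regression. Z-score both variables within participant and run, pooling gain and loss trials, and inspect their correlation. Let both modulate one tile-viewing regressor, with serial orthogonalisation off so that entry order cannot assign the shared variance. In one independently defined VMPFC mask, fit value with and without confidence, changing nothing else. Test the joint coefficients against zero, then compare them with a paired t-test.

If value stays significant, report a value signal beyond rated confidence. If it fails and confidence is stronger, report that ratings explain the activity better, without excluding value coding, since ratings might capture subjective value better than your model. Otherwise, collect more data or redesign the task.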